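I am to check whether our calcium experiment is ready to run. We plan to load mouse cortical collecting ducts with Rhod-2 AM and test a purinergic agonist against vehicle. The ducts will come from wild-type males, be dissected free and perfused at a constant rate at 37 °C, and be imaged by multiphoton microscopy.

We depend on an added reagent reaching its target, and anything packed around a target can make it underreport. I remember that coarse cellulose gives low sugar yields, probably because acid is slow to penetrate it. In living kidney, subcapsular Rhod-2 AM scarcely labels these very ducts, even with sulfinpyrazone. Access is probably to blame, and the answer there is micropuncture.

That explanation needs tissue between dye and duct, however. Ours will be dissected out, and isolated perfused ducts load efficiently.

I will approve ordinary loading in the perfusion chamber. Flow influences duct calcium and probably drives the threefold spontaneous peaks seen in vivo, but our constant perfusion rate and vehicle comparison already cover that. We can run the plan as written.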